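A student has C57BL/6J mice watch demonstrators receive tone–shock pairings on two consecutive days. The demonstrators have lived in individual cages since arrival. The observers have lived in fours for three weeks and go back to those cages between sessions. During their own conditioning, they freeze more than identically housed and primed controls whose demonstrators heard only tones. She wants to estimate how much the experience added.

**1. How should she proceed?**

She should make the usual comparison, subtracting control freezing from observer freezing during direct acquisition and reporting a confidence interval that accounts for cage.

**2. When can housing shrink that difference?**

C57BL/6J observers kept alone from about a day before observation through testing can acquire fear less strongly, leading to an underestimate of the boost.

**3. Do the individual cages here raise that concern?**

They do not, because only demonstrators occupy them. Her observers had familiar companions before and between sessions, so her comparison stands.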